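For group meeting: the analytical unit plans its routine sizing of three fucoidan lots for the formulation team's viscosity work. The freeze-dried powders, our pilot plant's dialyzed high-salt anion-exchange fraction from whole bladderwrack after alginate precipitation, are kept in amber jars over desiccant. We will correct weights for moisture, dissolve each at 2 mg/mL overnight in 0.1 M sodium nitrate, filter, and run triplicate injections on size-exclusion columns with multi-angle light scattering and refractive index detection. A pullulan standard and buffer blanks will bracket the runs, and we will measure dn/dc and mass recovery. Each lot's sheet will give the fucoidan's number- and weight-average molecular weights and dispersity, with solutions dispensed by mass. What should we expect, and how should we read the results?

We should expect broad, possibly shouldered peaks, with weight-average masses probably in the tens to hundreds of kilodaltons and real differences between lots. Could the charge on the chains mislead us? At 2 mg/mL, their sulfate groups contribute only several millimolar charge against 100 mM salt, so there is plenty of electrolyte for screening. With far less salt we would worry about expansion and early elution, but light scattering measures mass without relying on elution position anyway. Pullulan only has to check the system.

Are we sizing the right material? Neither detector distinguishes fucoidan from other polymers. However, precipitation removes most alginate, neutral laminarin should pass through the exchanger, and the high-salt cut favors heavily sulfated chains. Some bound phenolics may remain, but they also belong to the powder being formulated, so further cleanup could make our numbers less relevant. Dialysis should have removed most free salt, and we are covering the other concentration errors with moisture correction and measured dn/dc.

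Time seems to be on our side, since overnight should be enough for dissolution and too mild for appreciable hydrolysis in neutral nitrate. We might lose large material on the filter or column, but mass recovery would reveal a substantial loss. A trace of aggregate could inflate the weight average, though it should show as an early scattering peak with little refractive index signal. Small chains scatter weakly, so we will trust the number average and dispersity somewhat less.

We will go ahead as planned. Where recovery is high and injections agree, we can report the values for each lot's soluble fucoidan fraction and treat differences well beyond injection scatter as real. The heavier lots will probably be more viscous at equal concentration, although branching and sulfation could reorder close ones.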